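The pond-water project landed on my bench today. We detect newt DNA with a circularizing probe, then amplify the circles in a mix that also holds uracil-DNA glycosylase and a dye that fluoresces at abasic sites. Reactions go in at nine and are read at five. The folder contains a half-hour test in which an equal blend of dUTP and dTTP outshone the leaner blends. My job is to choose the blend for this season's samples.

Above all, I need to compare blends after the full eight hours. The order at half an hour is likely to be wrong by five o'clock. Heavy dUTP loading stays ahead for only 100 minutes or so, and loadings below roughly 2% tend to give more light in the end. The folder's 50% could therefore be 25 times too high, or more.

Tomorrow I'll split one positive-control ligation among wells containing 0, 0.5, 1, 2, 10, 50 and 100% dUTP, with the combined dUTP and dTTP concentration identical in each. I'll log fluorescence all day, deduct the no-dUTP signal, and sort by the final value. I want to see whether the lean blends are still gaining after the rich ones stall. A win for 0.5% would send me lower, and whichever blend wins gets repeated alongside its neighbors.

I'm penciling in 1%. Support for that number is slim, and the explanation that crowded dyes quench each other is only probable, so I won't commit field samples until I've seen our own traces.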